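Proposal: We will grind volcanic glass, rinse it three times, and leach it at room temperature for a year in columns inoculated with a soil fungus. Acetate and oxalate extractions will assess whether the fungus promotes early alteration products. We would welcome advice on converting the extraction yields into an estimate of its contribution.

Review: Your likely zero, the starting powder, is heavily processed. Processing can raise a reference's signal, so subtracting it conceals real gains. Force sensors truncated to feel no pull can read higher than intact ones, possibly through altered shape, implying negative tension. Grinding could similarly inflate your zero and make the fungus seem inactive.

Freshly crushed rock, even rinsed, can yield more to these reagents than weathered rock, probably from damaged surfaces that leaching removes. The difference therefore does not measure secondary phases. I suspect the same of your glass, so check whether fresh powder out-yields leached powder. Add replicated uninoculated columns leached equally for the year, report acetate-extractable and oxalate-extractable pools, and express the fungal effect relative to those columns.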